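A dark patch can appear in functional MRI images when EEG is recorded simultaneously, probably because of the cables. Software that accepts only bright voxels as brain then removes real cortex. The region is never tested, yet on the final map it looks inactive.

Small, fragile immune cells from mouse tumours pose a related problem. Their proton currents are so tiny that electrical leak distorts the voltage at which they reverse. Standard requirements for size and reversal would probably reject many valid recordings. In both fields, failing an entry test gets confused with being absent.

**Worked case**

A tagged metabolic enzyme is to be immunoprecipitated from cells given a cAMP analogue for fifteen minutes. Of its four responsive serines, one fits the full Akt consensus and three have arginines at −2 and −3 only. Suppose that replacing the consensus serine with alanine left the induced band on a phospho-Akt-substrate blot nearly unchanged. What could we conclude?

Only one candidate has been admitted to the explanation, on its resemblance to a standard. Such selection hides real contributors that look different. The consensus acts like the brightness cutoff or current requirement, and three serines fall outside it. Believing them invisible, we might wrongly decide that the consensus serine is never phosphorylated.

The result would show only that this serine is unnecessary for the band. Akt-substrate antibodies can bind PKA-type sites lacking the −5 arginine, so persistence is expected. Combine substitutions, up to all four, until induction reaches background, comparing treated and untreated samples per unit of recovered enzyme. Then test the consensus serine on endogenous protein with a site-specific antibody validated against its mutant.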